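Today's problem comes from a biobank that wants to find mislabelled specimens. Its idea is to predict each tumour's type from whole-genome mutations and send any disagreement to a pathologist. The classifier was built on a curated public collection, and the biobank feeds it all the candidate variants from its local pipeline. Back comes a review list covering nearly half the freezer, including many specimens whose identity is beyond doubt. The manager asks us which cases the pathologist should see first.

False mutation calls differ greatly in how much harm they do. Those sprinkled across many classes tend to leave a cancer recognisable. One that keeps appearing in the same context, such as a run of guanines, can pull unrelated cancers towards the same wrong answer. So if you simply rank disagreements by confidence, you may be ranking them by artefact.

Start with the securely identified specimens. Run the same model before and after quality filtering, and call the accuracy difference your gap. Now plot trinucleotide spectra for failed, passing and training calls, type by type. Which class is swollen everywhere? Inspect its surroundings, take out just its failed calls, and run again. Improvement divided by gap tells you how much it explains. Repeat on fresh specimens, with an equal number of other failed calls removed as your control.

One class can explain roughly four-fifths, although that has not been widely tested, so trust your own ratio. Finally, rebuild the list from fully filtered calls. The disagreements that survive are the ones worth a pathologist's time.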